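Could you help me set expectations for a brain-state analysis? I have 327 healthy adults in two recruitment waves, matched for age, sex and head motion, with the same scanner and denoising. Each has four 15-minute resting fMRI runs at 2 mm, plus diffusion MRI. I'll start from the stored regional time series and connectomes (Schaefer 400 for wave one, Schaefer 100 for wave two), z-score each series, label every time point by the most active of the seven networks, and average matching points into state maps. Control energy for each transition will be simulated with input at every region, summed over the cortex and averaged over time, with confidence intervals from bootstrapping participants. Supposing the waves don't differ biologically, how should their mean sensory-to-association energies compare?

Control energy comparisons were built for networks that share a set of nodes, so that state vectors have the same length and the sum runs over the same inputs. Your waves lack that property. The energy is a sum of squared inputs with no weighting for parcel area, and z-scoring gives every parcel unit variance however small it is. A patch of cortex that contributes one term in wave two therefore contributes about four similarly sized terms in wave one. Averaging over time does nothing to remove this.

The atlas also changes the states and connectomes themselves, so could that offset the difference? Smaller parcels are noisier and follow their network's mean less closely, which shrinks their values in the state maps. If amplitudes fell by roughly 10 to 20 percent, the fourfold ratio would drop to about 2.6 to 3.2. They would have to halve to cancel it, which is unlikely when each parcel still averages many voxels. Connection weights will differ too, but the usual scaling by the largest eigenvalue keeps the dynamics broadly comparable, and with input at every region the energy depends mainly on the size and separation of the state vectors. Those differences should adjust the ratio without erasing it.

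Expect wave one's mean energy to be roughly three to four times wave two's, probably nearer three, with no biological difference at all. The bootstrap intervals will probably be narrow and well separated, because resampling participants preserves the atlas difference. Dividing by the number of regions removes most of the gap, but may leave wave one somewhat lower. To compare the means, re-extract both time series and connectomes with one atlas, after which they should agree within sampling error. If only the stored data are available, compare the relative pattern of transition energies within each wave.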